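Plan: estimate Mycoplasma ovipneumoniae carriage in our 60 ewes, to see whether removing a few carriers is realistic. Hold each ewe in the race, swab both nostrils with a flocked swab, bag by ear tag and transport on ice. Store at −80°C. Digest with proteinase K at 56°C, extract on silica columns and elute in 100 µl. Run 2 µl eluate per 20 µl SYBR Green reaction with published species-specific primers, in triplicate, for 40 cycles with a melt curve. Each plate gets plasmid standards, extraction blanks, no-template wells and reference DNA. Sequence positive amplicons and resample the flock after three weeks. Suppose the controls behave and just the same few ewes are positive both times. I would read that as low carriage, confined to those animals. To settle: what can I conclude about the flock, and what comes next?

SYBR Green reports any double-stranded DNA, so I first wonder whether the positives could be primer dimers or another nasal mycoplasma. Melt curves and sequencing deal with that. Contamination in the race or laboratory is also unlikely to pick out the same ewes twice while leaving the blanks clean. I would believe those animals are carriers.

Removal depends on the negatives, though, and a flat trace only tells me that nothing amplified. Sheep nostrils hold mucus, feed dust and soil, and swabbing can draw blood. Silica columns and a tenfold dilution into the reaction reduce inhibition, but may not abolish it. A swab from a struggling ewe may also collect very little. The standards, blanks and reference DNA contain none of this nasal material, so they would behave perfectly even if many flock samples were failing.

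Does agreement after three weeks rescue the reading? It argues against occasional random failures, but not against consistently poor sensitivity. Each well receives only a fiftieth of the eluate, so modest losses could hide light carriers while the same heavy shedders appear both times. Widespread carriage could then look exactly like a few infected ewes. Intermittent shedding remains possible too, although the second visit offers some protection.

I am confident that the repeat positives are carriers, but I would treat their number as a minimum, with a real risk that infection extends further. Before removing any, I would add two checks using the stored eluates. First, spike an aliquot of each negative with a small, known amount of target and compare its threshold cycle with the same spike in clean buffer, cleaning up and retesting any that lag. Second, amplify a sheep gene to confirm that collection and extraction yielded DNA, reswabbing ewes with poor recovery. If the negatives pass both, low carriage becomes a reasonably secure reading and selective removal looks realistic.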